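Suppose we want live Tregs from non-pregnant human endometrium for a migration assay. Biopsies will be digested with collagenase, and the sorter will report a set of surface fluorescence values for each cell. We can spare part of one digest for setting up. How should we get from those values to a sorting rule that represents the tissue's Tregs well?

Compare CD25-high CD127-low with CD25-high CD26-low on a fixed aliquot before adopting either rule. The reasoning runs as follows.

FOXP3 and Helios staining requires fixation, so a live sort must use surface proxies. A proxy can fail by admitting other cells or by rejecting Tregs. The second failure occurs in collagenase-digested human term decidua, where some Tregs express CD127. There, CD26 is low on Tregs and present on conventional cells, which makes it a workable alternative. Results vary across labs even in decidua, and the approach isn't established for non-pregnant endometrium, so here we measure both errors.

Stain for CD4, CD25, CD26 and CD127, fix, and stain for the two factors. Let T be all double-positive CD4+ cells. For each gate, at an equal CD25 threshold, let G be the cells inside and D the double-positive cells among them.

Purity = D/G

Recovery = D/T

A rejected Treg appears in neither D nor G, so purity cannot expose its loss. It does appear in T. Calculate both ratios, and sort with the rule that balances them better in endometrium.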